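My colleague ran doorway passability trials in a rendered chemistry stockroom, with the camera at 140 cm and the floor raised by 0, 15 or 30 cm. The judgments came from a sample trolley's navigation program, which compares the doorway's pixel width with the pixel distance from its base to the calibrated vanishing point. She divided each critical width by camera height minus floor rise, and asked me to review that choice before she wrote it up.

With people viewing such scenes, this subtraction can mislead, because perceived eye level may sit away from the vanishing point and drift upward with the floor. Each viewer's subjective eye height then needs measuring in each scene. Here, however, the judge is a program that takes its reference directly from the calibrated vanishing point. The height it works with is geometric by construction, so 140, 125 and 110 cm are the correct denominators. She should keep her calculation and compare the ratios across the three floors.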